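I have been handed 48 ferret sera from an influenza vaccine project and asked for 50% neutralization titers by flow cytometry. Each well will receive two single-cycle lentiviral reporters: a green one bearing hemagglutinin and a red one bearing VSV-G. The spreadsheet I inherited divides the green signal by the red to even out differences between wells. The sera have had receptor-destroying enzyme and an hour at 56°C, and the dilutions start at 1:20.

That ratio only works if serum leaves the red virus alone, and I cannot assume it will. Ferret serum can neutralize VSV-G nonspecifically despite both treatments, even if the animal has never met VSV.

What would that do to my numbers? Apparent green infectivity equals true infectivity divided by the surviving fraction of red. If half the red were lost, a true 30% would read as 60%. I would underestimate neutralization, and the ratio would hide the reason.

So I will request a red reporter bearing RdPro, the modified envelope of the feline endogenous retrovirus RD114. For mice I would be comfortable starting with VSV-G, and for another species I would try both. The evidence for RdPro is thin, and I do not know how strong or common the VSV-G effect is, so I need a pilot.

1. I will test both red viruses against several pre-immune and immune sera, from 1:20 through the whole series, keeping our cells, backbone and serum treatment.
2. I will work out each color separately as 100 × (signal with serum − background) / (signal without serum − background), using uninfected cells for background.
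3. I will accept a standard that stays near 100%, within the scatter of the no-serum replicates, and has no trend with dose.
4. Only then will I fix the expected curves and pass criteria, revisiting them if the serum source or treatment changes.

If VSV-G dips while RdPro holds and pre-immune sera spare the green virus, the green titers stand. If both standards dip, I will look for toxicity or general inhibition. If pre-immune sera reduce green, I will look for leftover inhibitors or earlier exposure.

Should VSV-G prove inhibited and RdPro be unavailable, I will drop the ratio, normalize green to no-serum wells, and judge specificity from each animal's pre-immune bleed.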